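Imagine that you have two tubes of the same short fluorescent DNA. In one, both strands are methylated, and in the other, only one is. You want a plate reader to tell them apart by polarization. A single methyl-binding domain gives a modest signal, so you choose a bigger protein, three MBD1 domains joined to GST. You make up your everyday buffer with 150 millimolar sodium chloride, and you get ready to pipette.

What will you see? Both samples will give a handsome signal, and it will be nearly the same signal. DNA is negatively charged whatever its methylation, and three domains probably hold that charge so well that the methyl groups hardly matter.

So take the salt up to 400 millimolar. You lose some affinity by doing that, so bring the protein up to 1.5 micromolar. Remember those two together, because a cautious salt increase or a titration that ends in the nanomolar range can miss the useful conditions entirely.

Not every lab gets the same outcome, so test this yourself. Run both DNAs at several salt levels, from 150 to 400 or beyond, with protein reaching several micromolar. Find where the two dissociation constants lie far apart and the tighter curve still levels off. Multiply the constants, take the square root, and use about that much protein. Then make sure known mixtures fall on a line.

Could competitor DNA do the same job? That hasn't been tested. Does every binder need this much salt? No, single domains already show some preference at 150. When you change the construct, you tune the salt again.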